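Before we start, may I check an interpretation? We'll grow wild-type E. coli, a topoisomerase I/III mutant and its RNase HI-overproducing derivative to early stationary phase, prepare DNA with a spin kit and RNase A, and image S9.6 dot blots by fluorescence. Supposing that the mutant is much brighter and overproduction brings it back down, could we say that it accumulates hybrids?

Consider how much of that brightness you can actually assign. A method that takes in neighbouring material along with its target reads high, however reproducibly. Calipers on a mouse's cheek include muscle, and so can report a tumor that is scarcely there.

Your spots may include double-stranded RNA, since it binds S9.6 and often outlives RNase A. Unlike a steady background, it can build up in this mutant and diminish with RNase HI overproduction. You could get your whole pattern while greatly overestimating hybrids.

So you could claim only "S9.6-reactive material", even with the rescue. To say more, split every preparation into two 300 ng aliquots. Put about 2 units of RNase III in both and RNase H in one, leave them for three hours at 37°C, then repurify and spot equal amounts. Subtract each strain's own double digest from its RNase III spot. If that difference is greater in the mutant than in wild type, you can report hybrid accumulation.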